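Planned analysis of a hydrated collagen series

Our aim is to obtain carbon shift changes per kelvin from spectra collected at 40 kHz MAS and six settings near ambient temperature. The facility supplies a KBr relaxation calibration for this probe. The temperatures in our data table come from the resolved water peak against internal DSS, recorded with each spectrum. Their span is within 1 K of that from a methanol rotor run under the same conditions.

The natural first move is to regress each shift on the tabulated temperatures, and we will do exactly that. Trouble can arise when a room-temperature axis rests on KBr T1, which may stray about 10 K from the bromine shift reading and stretch spans by half. Reports of this are mixed, and anyone using the facility's curve should check it against a proton thermometer.

Our axis already comes from water inside the sample, with its span supported by methanol. We will fit straight lines, report slopes with standard errors, and name the thermometer.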